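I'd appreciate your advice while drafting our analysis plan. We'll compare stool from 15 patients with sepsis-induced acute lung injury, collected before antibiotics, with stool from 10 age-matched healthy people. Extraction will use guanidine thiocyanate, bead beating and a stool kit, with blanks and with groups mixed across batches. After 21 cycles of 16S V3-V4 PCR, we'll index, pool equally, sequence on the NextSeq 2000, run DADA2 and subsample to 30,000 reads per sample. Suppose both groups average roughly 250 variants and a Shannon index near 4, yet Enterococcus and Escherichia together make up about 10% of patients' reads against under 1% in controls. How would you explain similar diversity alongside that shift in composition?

Stool 16S workflows assume abundant bacterial DNA and reasonably even lysis. Stool from septic patients can be watery and lower in biomass, and Escherichia DNA is a familiar reagent contaminant. For contamination to supply several percent of reads, however, the template would have to be very scarce. Good libraries after only 21 cycles, alongside clean blanks and mixed batches, would make that unlikely. Guanidine with bead beating is also suitable for both tough enterococci and easily lysed Escherichia.

Reading proportions as growth relies on a further assumption, that total bacterial load is similar between groups. A fall of tenfold or more in the other organisms could produce this shift without either genus multiplying. Such a loss would have to be remarkably even to preserve richness and Shannon diversity, so it is less likely as the whole explanation, although a claim of absolute expansion would need a load measurement.

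The two observations are otherwise arithmetically compatible. Richness counts variants, and Shannon summarises their proportions, but neither records their identities. If a community with a natural-log Shannon index of 4 is compressed to 90% of reads and two variants take 5% each, the new index is about 0.9 × 4 + 0.095 + 0.30, or 3.99. The original community still receives 27,000 of the 30,000 reads, so only a few of its rarest variants drop out.

The likeliest explanation is therefore a real relative enrichment of Enterococcus and Escherichia within a community that remains diverse, well short of the domination needed to depress these indices. The plan should treat alpha diversity and composition as separate outcomes, testing the latter with Bray-Curtis or Aitchison distances and a composition-aware differential abundance method. With healthy controls, the shift can be associated with the patients' overall illness, but cannot be attributed to lung injury separately from sepsis.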